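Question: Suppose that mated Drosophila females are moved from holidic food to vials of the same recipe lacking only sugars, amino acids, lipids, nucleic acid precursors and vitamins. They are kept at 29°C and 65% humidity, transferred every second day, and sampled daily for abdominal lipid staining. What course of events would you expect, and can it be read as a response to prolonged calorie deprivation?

Model answer: Dehydration is unlikely to interfere, given the humid air and regularly renewed agar.

A withdrawal experiment can mislead if it also alters background conditions, because these may end life before the response has unfolded. Flies moved to PBS agar, for example, can die ahead of their reserves. Whether missing minerals, pH or salt load is responsible is unknown, but each involves departing from the diet's mineral base. Here the list of omissions leaves the salts, trace metals and buffer in place, so that departure is absent.

The series can therefore be run and read as planned. For about three days, the fat body should lose lipid while oenocytes gain it. Oenocyte droplets should later decline, with small droplets appearing in adjacent fat body after about day five. The longest survivors may reach roughly ten days.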